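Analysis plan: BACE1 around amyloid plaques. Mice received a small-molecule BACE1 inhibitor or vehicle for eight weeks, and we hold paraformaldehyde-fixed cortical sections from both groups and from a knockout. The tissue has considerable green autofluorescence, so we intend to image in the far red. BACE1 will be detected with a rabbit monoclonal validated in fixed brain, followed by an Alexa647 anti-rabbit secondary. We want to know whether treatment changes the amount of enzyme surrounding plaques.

Staining will proceed with Alexa647. The dye would need reconsidering if it were attached to the inhibitor itself. A fluorophore is about as large as such a molecule and becomes part of the ligand, so it can weaken binding enough to abolish staining in fixed tissue. Here the inhibitor is only the treatment. Recognition comes from an unlabeled primary antibody, and the dye sits on a secondary more than a hundred times its mass. Low autofluorescence is therefore a sound basis for choosing the color.

Sections from both groups will be stained together and imaged at identical, nonsaturating settings. The knockout will establish nonspecific staining, and a section without primary antibody will show background from the secondary and the tissue.

An analyst blind to treatment will measure background-subtracted intensity in a ring of fixed width around each plaque. Values will be averaged within each mouse, and we will report the difference between groups with its confidence interval, treating the animal as the experimental unit.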